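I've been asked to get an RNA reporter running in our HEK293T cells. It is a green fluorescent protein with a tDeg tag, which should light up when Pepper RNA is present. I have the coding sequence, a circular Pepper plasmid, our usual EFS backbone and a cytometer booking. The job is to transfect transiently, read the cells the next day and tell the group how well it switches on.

What keeps the off state dark? Only degradation, so the cells have to destroy the protein as fast as they make it. I think of EFS as moderate, but here it can apparently outrun disposal. I should expect glowing controls and only about twofold activation. Going very weak would cost me signal, so I need to find the window first.

I'll clone UbC and miniCMV versions. Both should be nearly dark alone, with UbC giving around tenfold activation and miniCMV somewhat less. Each gets transfected with and without Pepper, with Pepper expression kept comparable, and read at 24 hours. I'll divide mean fluorescence with Pepper by the mean without it, noting whether I subtracted autofluorescence, since that raises the ratio. The highest ratio with a nearly dark control and usable signal wins.

An untagged reporter on the same promoter will check the degron, which should remove roughly nine tenths of the fluorescence. These expectations rest on limited evidence with a four-copy mNeonGreen, so my own comparison decides.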